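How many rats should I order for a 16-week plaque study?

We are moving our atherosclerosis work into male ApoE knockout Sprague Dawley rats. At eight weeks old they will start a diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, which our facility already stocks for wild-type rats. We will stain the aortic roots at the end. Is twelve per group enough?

Change the diet first. It can kill every knockout within two weeks, suddenly and apparently from pulmonary edema, although wild-type rats tolerate it for months. Ordering spares will not help.

Use chow if mild root lesions at six months old will do. Otherwise, pilot a milder diet, such as a cholate-free Western formula, in a few knockouts for at least four weeks. Check them twice daily and euthanize any with labored breathing. The evidence comes from one laboratory and results elsewhere are mixed, so confirm survival in your line before ordering.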